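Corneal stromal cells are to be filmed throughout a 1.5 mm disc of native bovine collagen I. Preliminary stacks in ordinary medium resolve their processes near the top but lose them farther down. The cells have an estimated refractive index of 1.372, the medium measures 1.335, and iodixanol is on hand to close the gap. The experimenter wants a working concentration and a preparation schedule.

Gel the disc at 37°C before introducing any iodixanol. Blur arises from index mismatch, and each percent of iodixanol adds about 0.0016, so matching requires (1.372 − 1.335) / 0.0016 ≈ 23% w/v. Solidity arises from fibril assembly, which 3% can halt until the iodixanol is removed. A premix cannot satisfy both conditions, so iodixanol must enter later by diffusion. Taking an hour for 1 mm and squaring the thickness gives a little over two hours, with two or three isotonic bath changes. Image in that bath. Because this route is inferred, first confirm that a soaked disc stays firm.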